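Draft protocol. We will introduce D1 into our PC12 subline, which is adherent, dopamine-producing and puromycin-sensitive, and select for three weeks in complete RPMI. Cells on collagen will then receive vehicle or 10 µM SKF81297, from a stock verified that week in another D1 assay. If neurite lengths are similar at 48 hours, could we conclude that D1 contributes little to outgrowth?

Comments. Degraded agonist would be most people's first thought, but your stock will be freshly verified. Look instead at the overlap between what you add and what the cells manufacture. An input that is already acting leaves little room for more, however essential it is. Similarly, an enzyme purified from bacteria can arrive switched on by phosphate, probably attached by the host, so that an added activating kinase seems useless.

Your cells would carry both dopamine and its receptor. Similar lengths could mean that D1 drives outgrowth in both groups, the opposite of your conclusion. Such cells sprout in ordinary medium, probably by stimulating themselves, and three weeks of selection won't cure that. Revise as follows.

1. Block D1 with 10 µM haloperidol from gene delivery through plating.
2. Wash thoroughly the day after plating.
3. Deplete dopamine with 10 µM reserpine in both groups throughout the assay, since washing alone lets sprouting resume.
4. Add SKF81297 or vehicle, and take the difference in length per cell at 48 hours.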